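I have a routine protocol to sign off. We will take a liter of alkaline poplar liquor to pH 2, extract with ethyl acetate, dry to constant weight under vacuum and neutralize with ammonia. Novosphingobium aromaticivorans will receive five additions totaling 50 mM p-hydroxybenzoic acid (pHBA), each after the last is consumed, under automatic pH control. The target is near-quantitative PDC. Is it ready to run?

Leftover solvent is the obvious concern, but drying to constant weight should deal with that.

The instruction with no quantity attached is "neutralize". In an impure preparation, base demand is set by all the acids present. And although spacing out doses lets cells clear a substrate, surplus counterions build up from one dose to the next.

This kind of oil can need about four ammonium ions per pHBA, apparently because other acids are extracted too. Five additions would bring 200 mM. Allowing a provisional 0.6 per pHBA for pH control makes 230 mM, over twice the level at which conversion starts to suffer. Organic inhibitors might add to that. I'd expect to miss the target and waste much of the liquor, whatever other aromatics it supplies.

I'm returning the protocol with a new workup. We'll do two equal-volume extractions at pH 5.5, check recovery, and transfer the pHBA into plain water by repeated back-extraction. We'll concentrate that to about 75 mM before adding ammonium hydroxide, then measure ammonium per pHBA. I'll also trim the total to 40 mM, supplied from a feed of about 45 mM. A ratio of 1.1 would then predict (1.1 + 0.6) × 40, or 68 mM ammonium. I'll release the batch when its ratio is near 1 and that estimate is under 100 mM.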